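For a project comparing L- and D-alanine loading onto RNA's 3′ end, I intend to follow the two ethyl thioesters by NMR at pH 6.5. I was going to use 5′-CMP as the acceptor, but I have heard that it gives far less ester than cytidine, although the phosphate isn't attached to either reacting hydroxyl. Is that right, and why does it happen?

Yes. With alanine ethyl thioester at that pH, nucleoside 5′-mono-, di- and triphosphates all give much less ester than the bare nucleosides. Phosphodiesters are spared: 3′,5′-cyclic AMP reacts about as well as a nucleoside, and RNA's terminal diol is a good acceptor too. CMP would therefore make RNA look less reactive than it is.

The leading explanation, ahead of ion pairing or a change in sugar conformation, is that the extra negative charge raises the diol's pKa and thereby slows ester formation.

Use 20 mM unprotected cytidine, whose 5′-hydroxyl hardly reacts, with 200 mM thioester in 0.5–1 M MES at pH 6.5. Take spectra after 18–24 hours at room temperature.

Not every lab gets the same outcome, so begin by treating cytidine, CMP and a short RNA duplex separately with each enantiomer, comparing yields and sites. A marked mismatch between cytidine and the duplex, or appreciable 5′-ester, means moving the project onto duplex RNA. Failing that, work with cytidine and confirm any L/D preference on the duplex.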